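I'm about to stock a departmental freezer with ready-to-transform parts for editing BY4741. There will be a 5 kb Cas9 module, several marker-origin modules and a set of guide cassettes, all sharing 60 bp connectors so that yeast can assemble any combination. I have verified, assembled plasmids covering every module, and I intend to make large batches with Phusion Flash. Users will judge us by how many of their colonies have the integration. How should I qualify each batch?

Most people would start by sequencing the batches for mutations. Your users will lose more edits to omitted modules, however, because a plasmid needs only its marker and origin to produce a colony.

Make the plasmid modules with PrimeSTAR GXL. Its listed fidelity is lower, but Phusion Flash Cas9 assembles poorly, and the switch raises integration about 1.5-fold from a baseline near 40%. Don't count on extra primer bases or a two-piece Cas9 to achieve that.

Then qualify each lot this way:

1. Stock primers of about 20 nucleotides that match the outer tips of the connectors. Your tailed primers would pass a lot even if its connectors were absent.
2. Re-amplify a diluted sample of the purified lot beside the matching assembled plasmid and a template-free blank.
3. Correct the assay if the plasmid is negative or the blank positive.
4. Release lots that amplify, and remake and retest those that don't.

Passing lots still give some incomplete plasmids, so tell users to transform 50 fmol of each module and genotype their colonies.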